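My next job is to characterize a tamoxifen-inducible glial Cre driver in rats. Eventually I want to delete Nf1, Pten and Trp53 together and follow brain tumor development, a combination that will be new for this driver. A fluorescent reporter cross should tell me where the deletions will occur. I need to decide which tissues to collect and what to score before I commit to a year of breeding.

Scoring glia will tell me about efficiency, but a tumor could start from a population too sparse to notice that way. In mice, one GFAP-CreER line reaches rare skin endothelial cells. Removing Pten and Trp53 causes no vascular skin lesions, while removing Ptpn12 too causes angiosarcoma in nearly all animals. I can't assume that carries over to my rats or my genes, but it is a risk I can check.

I'll need induced reporter rats on the intended regimen, plus uninduced and Cre-negative controls. From several animals I'll take brain, multiple skin sites and mediastinal tissue, and co-stain for CD31. The order of looking matters most: I should find vessels first and only then search for reporter. Confocal stacks will separate the lining from glial processes wrapped around it.

I'll tally the endothelial cells examined. Zero among N gives a 95% upper bound near 3/N if labeling is independent, which only describes my detection limit.

If any show Cre-dependent labeling, I'll treat endothelium as a possible tumor source and plan skin checks and complete necropsies.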